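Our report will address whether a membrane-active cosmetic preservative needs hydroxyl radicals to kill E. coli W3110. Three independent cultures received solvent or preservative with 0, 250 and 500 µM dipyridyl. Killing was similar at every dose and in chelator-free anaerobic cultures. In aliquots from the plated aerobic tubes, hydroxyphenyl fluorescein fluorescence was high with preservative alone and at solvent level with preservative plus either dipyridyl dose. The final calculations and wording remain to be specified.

We will read the lack of rescue in the usual way, as evidence that hydroxyl radicals are probably not required.

That reading fails when dipyridyl leaves the radical signal high in treated cells. With some membrane-active agents it can even add to the signal, DNA damage and killing despite being harmless alone. The effect is not universal and its frequency is unknown, so the thing to check is fluorescence under co-treatment. Here that fluorescence was at solvent level in the same tubes that supplied the counts. The chelator therefore suppressed the signal, and the anaerobic counts agree. No further experiment is needed.

For each culture and dipyridyl dose, we will calculate log10(colony count with solvent / colony count with preservative). We will plot the individual values and report the mean paired difference from the no-chelator condition with its confidence interval. Background-corrected fluorescence and anaerobic log reductions will appear alongside.

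The report will state that killing persisted when the radical signal was suppressed and when oxygen was excluded. It will limit the conclusion to this strain and exposure, and note that the probe is not perfectly specific.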